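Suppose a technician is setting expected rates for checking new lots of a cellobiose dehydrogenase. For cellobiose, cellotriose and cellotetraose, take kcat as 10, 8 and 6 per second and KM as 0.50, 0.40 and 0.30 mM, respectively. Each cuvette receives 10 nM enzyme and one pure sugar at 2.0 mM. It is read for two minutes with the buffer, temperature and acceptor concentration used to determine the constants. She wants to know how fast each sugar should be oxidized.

Apparent kinetic constants describe an enzyme under the conditions in which they were measured, usually a short assay with a single substrate.

Question 1. Can the technician use her constants as they stand?

Yes, she can. Caution is needed when such values are carried over to sugars competing in one vessel, especially during long conversions with acceptor regeneration. Longer chains may then be favored more than predicted, though the evidence is limited to one enzyme, and each sugar and acid should be followed in the mixture. Here every cuvette holds a single sugar and repeats the original assay conditions. Nothing competes, so ordinary Michaelis-Menten kinetics applies and no mixture experiment is called for.

Question 2. What rates should she expect?

She should use v = kcat[E][S]/(KM + [S]). First, multiplying each kcat by 0.010 µM enzyme gives limiting rates of 0.10, 0.080 and 0.060 µM per second. Next, the saturation fractions are 2.0/2.5, 2.0/2.4 and 2.0/2.3. Multiplying each limiting rate by its fraction, and then by 60, gives about 4.8 µM per minute for cellobiose, 4.0 for cellotriose and 3.1 for cellotetraose. All three have a kcat/KM of 20 per mM per second, but the rates differ because 2.0 mM is well above KM, where kcat matters most.

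Question 3. How should she judge a new lot?

She should record replicate traces for each sugar, confirm that they are linear, and subtract the slope of an enzyme-free blank. She then converts the slopes to rates using the acceptor's absorption coefficient, the path length and the reaction stoichiometry. Even the fastest reaction should consume under 10 µM sugar in two minutes, or about 0.5% of the supply, so sugar depletion is negligible. The lot performs as expected if its rates agree with the calculated ones within the uncertainties of the assay and the constants.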